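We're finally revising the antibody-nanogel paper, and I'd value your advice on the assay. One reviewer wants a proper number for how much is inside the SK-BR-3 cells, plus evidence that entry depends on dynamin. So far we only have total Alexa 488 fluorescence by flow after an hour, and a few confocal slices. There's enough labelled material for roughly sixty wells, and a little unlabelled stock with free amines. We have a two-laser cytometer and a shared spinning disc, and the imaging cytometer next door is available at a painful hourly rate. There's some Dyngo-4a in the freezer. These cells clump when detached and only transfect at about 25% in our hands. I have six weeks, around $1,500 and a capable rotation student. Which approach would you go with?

I'd use an anti-Alexa 488 quenching antibody on your own cytometer. It silences surface fluorescence on live cells, works with your existing material, and should cost several hundred dollars.

- Spend about twelve wells on a pilot. Bind nanogels on ice, then titrate the quencher, starting around 10 to 50 µg/mL for 30 minutes on ice. This gives the quenching efficiency, which matters because dye buried in the gel may be inaccessible.
- After the one-hour uptake, detach with Accutase, keep cells cold in buffer with EDTA and BSA, strain, and gate live singlets. Split each well into quenched and unquenched halves.
- Subtract autofluorescence. Surface signal is unquenched minus quenched, divided by the fractional quenching efficiency. Subtract that from the total and report surface signal, internal signal and percentage internalised.
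- Pretreat with 30 µM Dyngo-4a for 30 minutes and keep it present. Use serum-free medium in every arm, since serum binds the drug. Confirm the block with Alexa 647 transferrin, and include drug-only cells because Dyngo is coloured. If surface signal falls along with internal signal, compare binding on ice after drug or vehicle, since reduced attachment could explain some of the lost uptake.

Vehicle, Dyngo and 4°C conditions in duplicate on three days take eighteen wells. Since Dyngo has off-target effects, I'd spend another twelve comparing dynamin-2 K44A with wild type. Your 25% transfection is enough for flow, because you can gate on expressing cells and use their neighbours as internal controls. Choose a tag your lasers can excite, which means far-red on a blue and red instrument, and check transferrin separately in a compatible colour.

Order plasmids now, pilot in weeks one and two, and run repeats through week five. That leaves about eighteen wells for mishaps and spinning-disc stacks.

If quenching is below roughly 80%, try acid stripping, validated on cold-bound cells. Failing that, put a disulfide-linked dye on your amine stock and strip the surface label with MESNA. I'd pay for imaging cytometry only if those fail.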